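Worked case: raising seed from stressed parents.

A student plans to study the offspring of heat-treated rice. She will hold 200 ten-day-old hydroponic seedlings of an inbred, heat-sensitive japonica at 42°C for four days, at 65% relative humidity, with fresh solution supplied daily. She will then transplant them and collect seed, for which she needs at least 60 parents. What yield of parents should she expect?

Exhaustion of the nutrient solution is the first concern of most readers, but daily renewal takes care of it. The less obvious feature is the long stay in hot, unsaturated air. Having water available differs from moving it quickly enough, and any shoot that evaporates more than it receives will progressively dry.

Her seedlings face a vapor pressure deficit of 2.9 kPa for four days. A sensitive cultivar can be almost wiped out by such treatment, so she should expect to risk falling well short of 60. She might then blame temperature alone and weaken the very stress she wants to study.

Near-saturated air should give her more survivors at the same 42°C. Although it curbs evaporative cooling, it probably spares young rice the shoot dehydration that submerged roots fail to prevent. The gain cannot be calculated beforehand. She should pilot three and four days at both 65% and near 100% humidity, with about 50 seedlings per group, checking leaf water content and scoring after ten days of recovery. She can then size the main sowing from the humid result, and keep any parents from drier air as a separate group, probably stressed by both heat and dehydration.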